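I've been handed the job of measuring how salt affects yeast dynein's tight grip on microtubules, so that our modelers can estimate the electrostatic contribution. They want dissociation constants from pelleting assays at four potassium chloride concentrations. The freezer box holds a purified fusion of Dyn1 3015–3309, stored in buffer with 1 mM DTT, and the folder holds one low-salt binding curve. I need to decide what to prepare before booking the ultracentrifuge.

The starting residue worries me. A fusion beginning at 3015 behaves as the weak 89:82 stalk register, so I would be giving the modelers salt dependence for the wrong state.

Could I just start at 3019? That gives 85:82, but full strong binding also needs K3077C and A3250C joined by a disulfide. Our DTT buffer would have to go.

I don't need the native stalk for this question, so a graft looks simpler. I'll put Dyn1 3097–3220 directly onto seryl-tRNA synthetase's coiled coil, between 23 outgoing and 29 returning helix residues, with no flexible linkers. I'll express it at 16 °C and purify at pH 8.0.

Before the salt series, I'll titrate both old and new proteins with excess polymerized tubulin T and fit fraction bound = Bmax × T/(Kd + T). I expect the graft near 1 µM and the freezer stock nearly an order of magnitude weaker, though that gap is poorly pinned down. I should also tell the modelers that the graft's conformation is inferred from its affinity.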